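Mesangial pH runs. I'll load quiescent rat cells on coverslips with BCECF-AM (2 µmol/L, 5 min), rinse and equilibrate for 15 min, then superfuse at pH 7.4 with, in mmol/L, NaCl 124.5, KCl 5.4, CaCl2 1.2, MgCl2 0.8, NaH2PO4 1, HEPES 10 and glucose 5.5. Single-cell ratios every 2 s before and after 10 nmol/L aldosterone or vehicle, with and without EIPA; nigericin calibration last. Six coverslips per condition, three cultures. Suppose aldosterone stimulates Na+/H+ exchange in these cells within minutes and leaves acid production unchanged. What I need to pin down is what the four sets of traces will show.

BCECF's ratio rises with cytosolic pH, which here reflects acid production balanced mainly by Na+/H+ exchange. Omitting bicarbonate lowers buffering and largely silences bicarbonate transporters. That may shift resting pH and enlarge the response, but all groups share the saline, and it usefully isolates the exchanger without creating a hormone effect.

Vehicle traces will stay essentially flat. Aldosterone traces will rise within minutes towards a higher plateau, by very roughly 0.1 pH unit. EIPA with vehicle will stay level or drift acidic as basal extrusion stops. EIPA with aldosterone will follow that same course, because blocking the exchanger abolishes the alkalinisation and acid production is unchanged.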